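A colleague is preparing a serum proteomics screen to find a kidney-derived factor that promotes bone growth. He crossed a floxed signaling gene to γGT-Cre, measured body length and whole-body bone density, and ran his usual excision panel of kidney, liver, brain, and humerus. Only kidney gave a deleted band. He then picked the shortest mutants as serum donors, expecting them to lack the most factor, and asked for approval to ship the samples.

Hold the shipment until the spine has been tested for excision and examined for malformations. The screen assumes that something in blood makes these mice short. However, γGT-Cre can recombine in the spine while a limb bone stays negative, and even brief embryonic activity leaves a permanent deletion. Picking the shortest mice could select for malformed vertebrae.

Take lumbosacral spine, kidney cortex, and humerus as separate samples from several mutants, including any that look deformed. Add intestine and endocrine organs. If feasible, split vertebrae from cord and collect tail vertebrae too. Look for germline deletion in muscle, as tail DNA could reflect regional Cre activity.

At the same time, begin recording tail shape at birth and radiograph spines, including those of straight-tailed animals. Give malformation frequencies for each genotype. Localized wedging or fusion present from birth points toward development, particularly if losing this gene in neural or skeletal tissue causes similar defects.

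Next, report limb length and density apart from spinal and whole-body values. A positive spine makes the original ranking unreliable, so choose donors using excision-negative bones, backed by mineral and hormone data.

Follow up a spinal band by crossing to a Cre reporter, examining embryos and adults, and checking the labeled cells for expression of the gene. Test the attribution with an independent or adult-induced proximal tubule driver. If shortness disappears while renal dysfunction remains comparable, an extrarenal or developmental cause becomes more likely. Should the breeding involve a null allele, add Cre-negative null/flox controls.

The screen may still be worthwhile, because local and renal effects can occur together, and deletion in cells that never use the gene may do nothing. The spinal evidence is confined to one gene, with the responsible cells unidentified, so his own animals must decide the matter.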